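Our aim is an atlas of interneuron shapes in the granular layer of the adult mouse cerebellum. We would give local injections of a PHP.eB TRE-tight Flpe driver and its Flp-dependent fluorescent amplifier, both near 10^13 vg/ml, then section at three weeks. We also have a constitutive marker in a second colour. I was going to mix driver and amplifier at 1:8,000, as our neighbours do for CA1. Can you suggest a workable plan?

Give the cerebellum its own driver comparison. Purkinje cells need about 1:30 to look as sparse as CA1 does at 1:10,000–1:1,000, so your neighbours' dose is a poor guide. At 1:30 some cerebellar interneurons are labelled and granule cells stay dark. That makes it a promising start, although your particular interneurons may want another dose.

Set up three tubes, each holding 3 µl of amplifier stock and 1 µl of half-strength marker. Add 1 µl of driver diluted 10-, 100- or 1,000-fold, giving 1:30, 1:300 and 1:3,000. Adjust for titre against reference stocks of 1.85 × 10^13 vg/ml for driver and 1.33 × 10^13 vg/ml for amplifier. Inject 250 nl per site, one mixture per mouse.

After three weeks, score labelled granular layer interneurons against marker-positive ones, identifying them by position and shape. Tally Purkinje cells separately, and note where their processes obstruct tracing, especially in the crowded centre. Build the atlas with the ratio that supplies the most separable interneurons.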